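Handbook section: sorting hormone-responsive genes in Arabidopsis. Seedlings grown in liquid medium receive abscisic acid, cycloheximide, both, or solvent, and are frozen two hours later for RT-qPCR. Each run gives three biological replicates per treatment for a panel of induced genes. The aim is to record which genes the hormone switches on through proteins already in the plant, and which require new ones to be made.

1. Find each gene's first rise with hormone alone at 0.5, 1, 2 and 4 h. Speed alone cannot classify it, because protein-dependent genes can respond within an hour.
2. Harvest all four treatments at that onset as well as later. This step matters most. Cycloheximide can trigger stress signalling and stop repressors being made, which may let an initially suppressed RNA catch up by 2 h, even when the drug alone does little.
3. Wherever induction is significant, compute inhibition from linear values as 1 − (both − solvent)/(hormone − solvent). Repeat with drug-only replacing solvent in the numerator, which allows for an additive drug effect, and flag disagreements.
4. Record immediate early for inhibition staying below 20% from onset, probable second phase for early inhibition of 20–80%, and clear second phase above 80% with no drug-only effect. Later recovery does not cancel an early loss.
5. Leave genes that resist the drug at 2 h unresolved until their onset has been tested.
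6. Plot all treatments over time to check for recovery in seedlings, since these conventional cutoffs rest on one mammalian cell type and stimulus.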